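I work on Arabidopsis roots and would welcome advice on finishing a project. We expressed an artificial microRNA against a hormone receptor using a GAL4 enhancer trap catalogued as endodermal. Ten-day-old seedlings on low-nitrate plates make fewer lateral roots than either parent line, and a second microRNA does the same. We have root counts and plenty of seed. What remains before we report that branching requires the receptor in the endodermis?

First establish where GAL4 is active in roots like yours. A catalog description may come from younger root tips on standard medium. In your branching zone, the line could also reach the pericycle or cortex, and both microRNAs would then act there too.

Introduce a UAS nuclear reporter in a color distinct from any marker the line already carries. Grow seedlings on your low-nitrate plates under the same light and temperature. During the days when laterals form, stain the cell walls and image through the full thickness of that zone. Score tips separately.

Assign cells to layers from the wall outlines alone, then turn on the reporter channel. For each layer, divide labeled cells by total cells to get coverage. Divide labeled endodermal cells by all labeled cells to get specificity.

Your conclusion should list every layer with substantial expression. Pericycle labeling would make that layer a candidate without proving its involvement. To single out the endodermis, reproduce the branching defect with a driver that you have shown spares the other layers.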